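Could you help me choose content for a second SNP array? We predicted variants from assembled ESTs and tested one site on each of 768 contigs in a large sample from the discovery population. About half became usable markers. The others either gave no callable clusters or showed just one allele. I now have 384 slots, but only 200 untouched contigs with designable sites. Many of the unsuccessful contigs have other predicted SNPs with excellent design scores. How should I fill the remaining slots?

Split the unsuccessful contigs into two groups, and go back to those whose assays failed. Failure usually reflects something local, such as an intron under an oligo, which another site escapes. A clean result with one allele questions the alignment, and the same misleading reads may support its other predictions. Design scores cannot detect that.

1. Set aside probable paralogues, flagged by heterozygosity above about 0.9.
2. Give your 200 untouched contigs and the failed contigs equal priority, avoiding the old oligo sites.
3. Within those groups, prefer sites with at least three minor-allele reads, ideally from different individuals. This cutoff is sensible but unproven, and it favours common alleles.
4. Use monomorphic contigs only for leftover slots or essential genes.

Given your first array, budget two assays per marker for untouched or failed contigs and three for monomorphic ones. The evidence behind those ratios is limited, so afterwards multiply assay success by the polymorphic fraction of working assays in each group, and put binomial intervals on both rates.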